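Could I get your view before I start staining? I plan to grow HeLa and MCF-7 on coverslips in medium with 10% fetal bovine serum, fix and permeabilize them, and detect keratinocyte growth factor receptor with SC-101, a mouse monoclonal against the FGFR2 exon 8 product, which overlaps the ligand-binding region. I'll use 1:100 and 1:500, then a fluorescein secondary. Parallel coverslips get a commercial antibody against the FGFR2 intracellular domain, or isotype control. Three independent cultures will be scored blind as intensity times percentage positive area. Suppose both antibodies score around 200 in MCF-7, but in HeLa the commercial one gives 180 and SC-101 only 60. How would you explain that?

The detail that catches my eye is that SC-101 binds where the ligand does, and your cells grow in serum. Could bound growth factor be hiding the epitope in HeLa? To explain 60 against 180, it would have to cover roughly two-thirds of the receptor in HeLa while leaving MCF-7 untouched. Both lines get the same serum, which supplies very little KGF, and KGF is made mainly by mesenchymal cells, so a large autocrine supply is unlikely. Permeabilizing also exposes newly made receptor inside the cell that has never met the medium. I wouldn't put the gap down to masking.

Splicing explains it much more naturally. Exon 8 is specific to FGFR2-IIIb, which is KGFR, whereas IIIc uses exon 9 instead. The intracellular domain is shared, so the commercial antibody sees both. Its scores of 200 and 180 say that the lines have similar total FGFR2, and the strong SC-101 signal in MCF-7 shows that this antibody works under your fixation conditions.

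I'd therefore conclude that MCF-7 is rich in KGFR, while HeLa has considerably less, with much of its FGFR2 probably being IIIc. The scores are semiquantitative, so they don't mean that exactly one-third is IIIb. Compare the lines at the same dilution and exposure, and go ahead with the staining as planned. If you later want to name the other isoform definitively, RT-PCR for exons 8 and 9 will do it.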